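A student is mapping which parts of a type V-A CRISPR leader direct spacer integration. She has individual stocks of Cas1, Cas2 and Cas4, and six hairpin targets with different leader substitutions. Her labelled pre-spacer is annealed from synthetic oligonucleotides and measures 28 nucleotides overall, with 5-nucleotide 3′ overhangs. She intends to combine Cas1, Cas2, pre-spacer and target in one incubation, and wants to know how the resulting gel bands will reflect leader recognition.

A product band requires a pre-spacer that fits the integrase, followed by joining to a recognised target. When the DNA starts with long overhangs, Cas4 has to create that fit. Separately purified type V-A Cas1 can block the trimming, so such substrates call for micromolar Cas4 alone before the integrase goes in.

Here the fit comes from synthesis. Full-site integration works best at 27–29 nucleotides overall with overhangs of 4–6, and her substrate meets both conditions. No trimming step lies between input and product, so Cas4 can stay in the freezer and the single incubation is right.

She should combine about 10 nM pre-spacer, 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin in magnesium-containing integration buffer for 30 minutes at 30 °C. She can then stop with EDTA and proteinase K and run denaturing PAGE, including the unaltered leader as a reference. With everything else held constant, differences in half-site and full-site bands reflect how well each leader supports integration.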